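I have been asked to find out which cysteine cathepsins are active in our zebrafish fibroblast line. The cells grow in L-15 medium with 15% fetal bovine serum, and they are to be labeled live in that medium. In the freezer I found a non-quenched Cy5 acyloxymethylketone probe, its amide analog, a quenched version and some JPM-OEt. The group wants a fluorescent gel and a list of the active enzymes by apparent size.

A hasty list would include a large fish protease near 66 kDa that is probably albumin from the medium. I cannot argue that whatever stays fluorescent after SDS-PAGE must have reacted with the warhead, because these non-quenched probes can label albumin without one and the signal survives the gel. I should therefore see that band strongly with both the active probe and the amide, and only faintly with the quenched version.

I will pretreat for one hour with 50 µM JPM-OEt or 0.1% DMSO, add each probe at 1 µM for four hours, and include a vehicle-only lane. A band goes on my list only if the inhibitor suppresses it and the amide fails to label it. Mammalian cathepsins B and L run at roughly 24–35 kDa, although the fish enzymes may differ.

The evidence for the albumin signal is limited, and I cannot assume its strength in these cultures. I will also run probe incubated in complete medium without cells, to see whether the medium alone supplies that band.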